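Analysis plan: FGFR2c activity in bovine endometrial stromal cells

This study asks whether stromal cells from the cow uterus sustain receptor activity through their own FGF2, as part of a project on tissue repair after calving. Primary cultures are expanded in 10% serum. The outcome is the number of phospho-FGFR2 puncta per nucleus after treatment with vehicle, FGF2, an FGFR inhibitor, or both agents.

Basal puncta arise partly from available ligand, whose production may require serum. Customary overnight starvation could thus erase autocrine signal while sparing the response to added FGF2. Our primary contrast will be vehicle minus inhibitor in 10% serum. Parallel cultures will spend 16 hours in 0.5%, and endogenous FGF2 will be stained under both conditions. Starved negatives will count only if ligand is retained, and attributing positives to cellular FGF2 will require knockdown. Evidence from human cancer cells is limited and mixed, with some loops surviving starvation, so this pairing will check serum dependence in cattle.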